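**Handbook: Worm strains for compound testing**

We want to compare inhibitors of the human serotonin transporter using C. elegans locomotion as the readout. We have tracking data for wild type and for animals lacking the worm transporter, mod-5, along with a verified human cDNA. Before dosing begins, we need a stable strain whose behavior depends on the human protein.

1. Assemble the mod-5 promoter, GFP::T2A, the in-frame human cDNA with its stop codon, and the unc-54 3′ UTR at the native locus. A plain swap keeping the worm promoter and 3′ UTR can produce mRNA yet act null, even when one copy of the human gene could suffice.

2. Retain a downstream loxP-flanked cassette carrying neomycin resistance and pharyngeal GFP. This complete arrangement supports PTEN rescue at daf-18, and nobody should assume that any part is dispensable. Evidence is limited to that gene, so step 4 is essential.

3. Cut just after the start codon and use roughly 500 bp arms flanking the reading frame. Also build a version lacking the cDNA, which controls for the markers.

4. Track both strains and wild type on one day. Inhibition is only measurable if rescue comfortably exceeds variation between plates.

5. If rescue fails, overexpress the cDNA from an array in the relevant neurons. Rescue there points toward the knock-in's expression design.

6. Choose another design if native 3′ UTR regulation is essential, because this one removes it.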